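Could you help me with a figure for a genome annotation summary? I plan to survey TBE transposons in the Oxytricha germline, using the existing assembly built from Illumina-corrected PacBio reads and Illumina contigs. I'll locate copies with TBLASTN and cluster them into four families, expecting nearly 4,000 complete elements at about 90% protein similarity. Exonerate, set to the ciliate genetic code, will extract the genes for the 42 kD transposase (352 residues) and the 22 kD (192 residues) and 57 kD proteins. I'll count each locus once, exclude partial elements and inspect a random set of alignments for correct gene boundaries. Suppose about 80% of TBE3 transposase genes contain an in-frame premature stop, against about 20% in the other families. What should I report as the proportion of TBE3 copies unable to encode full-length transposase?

Homology-based gene extraction was developed largely on organisms using the standard genetic code, and it assumes that the assembled bases are right and that the reference protein ends where the target does. Oxytricha reads TAA and TAG as glutamine, but your ciliate setting handles that, leaving TGA as the only stop. The other two assumptions deserve a closer look.

Thousands of similar copies could confuse short-read correction and make intact genes look broken. However, error would have to add stops to about three quarters of otherwise stop-free TBE3 genes while largely sparing the other families in the same assembly. Even at a rough substitution error rate of 0.1%, a 1,056-base gene gets about one wrong base, and only a percent or two of such changes create TGA. Residual PacBio errors are mostly indels, which Exonerate can align as frameshifts. Copies at 90% protein similarity also have many distinguishing bases. Correction could spread a common variant to some extra copies, but that variant would generally have to be common already. Assembly error is therefore an unlikely explanation for this gap.

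TBE3 might instead naturally end a few residues before your reference, so that its normal terminator gets scored as premature. That would matter if most stops fell at one position near residue 352, but your boundary inspection should readily expose something affecting four copies in five. A shared stop well inside the gene would be a real truncation, plausibly inherited as a defective copy multiplied using transposase from other elements.

I would report that about 80% of complete TBE3 copies carry a premature stop and are predicted not to encode full-length transposase, against about 20% in the other families. State in the legend that partial elements are excluded and that the figure counts in-frame stops, since frameshifts could disable some additional copies.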